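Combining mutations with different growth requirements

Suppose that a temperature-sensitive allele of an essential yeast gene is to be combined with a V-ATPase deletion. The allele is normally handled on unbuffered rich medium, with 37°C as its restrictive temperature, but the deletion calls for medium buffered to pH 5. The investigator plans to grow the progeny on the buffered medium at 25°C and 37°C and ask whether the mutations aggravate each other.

A restrictive temperature must be established on the medium in use. At pH 5, glc7-12 and rsp5-1 mutants grow at 37°C, although their double mutants with vma2Δ grow very poorly. Anyone who presumed the single mutants dead would overlook both interactions. Whether another allele, background or buffer behaves alike is a matter for a preliminary test.

Spot ten-fold dilutions of the conditional mutant and wild type on unbuffered YEPD and on the intended medium, such as YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate. Incubate at both temperatures for at least three days. Mutant growth at 37°C that is confined to buffered plates demonstrates suppression by the medium. It does not demonstrate normal protein function, which requires a direct assay with controls shifted in parallel.

For the proposed cross, isolate independent double-mutant spores at 25°C and spot them with wild type and both single mutants on shared pH 5 plates at each temperature. Score an aggravating interaction where the double mutants grow worse than the single mutants on that plate would predict.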